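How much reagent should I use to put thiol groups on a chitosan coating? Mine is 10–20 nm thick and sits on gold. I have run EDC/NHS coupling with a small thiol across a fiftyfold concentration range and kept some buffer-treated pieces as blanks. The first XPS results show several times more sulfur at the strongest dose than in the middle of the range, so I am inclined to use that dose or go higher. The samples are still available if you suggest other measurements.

Let coating survival set your upper limit. Concentrated thiol can apparently replace chitosan on the metal, raising sulfur while stripping your film.

Run dry ellipsometry and quantify gold by XPS on every piece. Drop doses that leave less thickness and more gold than your blanks, even without detectable gold thiolate, which is a later warning. Then fit S 2p and drop any showing that thiolate near 162 eV. For the rest, calculate total sulfur times the 164 eV share, and use the smallest dose that reaches the plateau. Report no loading for damaged pieces.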